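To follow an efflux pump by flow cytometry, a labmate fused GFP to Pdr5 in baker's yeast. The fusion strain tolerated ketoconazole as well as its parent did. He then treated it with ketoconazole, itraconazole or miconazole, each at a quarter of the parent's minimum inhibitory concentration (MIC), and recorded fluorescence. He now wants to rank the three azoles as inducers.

The ranking should wait. A fusion can preserve resistance to one azole while losing much of it to another, so his doses may have stopped growth in some cultures. He should measure MICs for parent, fusion and pump deletion together on all three drugs. Parent MIC divided by fusion MIC gives the loss, and fusion MIC divided by deletion MIC gives the protection remaining. Some loss is acceptable if the fusion stays well above the deletion throughout. He should then repeat the cytometry with dose series based on the fusion's own MICs.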